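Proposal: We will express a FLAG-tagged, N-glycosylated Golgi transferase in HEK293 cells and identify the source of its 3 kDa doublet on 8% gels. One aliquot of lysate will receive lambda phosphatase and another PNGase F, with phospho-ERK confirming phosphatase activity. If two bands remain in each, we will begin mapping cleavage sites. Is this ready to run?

Review: The design removes each of two possible modifications while the other is still attached, then treats the answers as independent. They need not be. One modification may conceal the other's effect on migration, or obstruct its removal, so that both tests come out negative although one addressed the true cause.

Here the glycans remain in the only tube that tests for phosphate. You could therefore spend months mapping a cleavage that doesn't exist. ERK shows that the enzyme works, but says nothing about whether it reaches your protein's phosphate or produces a visible shift.

An N-glycoprotein doublet can survive each enzyme separately and collapse with both. The evidence is limited to one protein and the reason is unsettled, but checking is cheap. Split one lysate into mock, phosphatase, PNGase F and double digests, all handled identically, with protease inhibitors and no phosphatase inhibitors. Denature, counter the SDS with nonionic detergent, deglycosylate, then add phosphatase and its manganese. Compare PNGase F alone with the double digest. A single band holding roughly the combined signal probably means phosphorylation. Start cleavage mapping only if the gap survives complete digestion with both.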